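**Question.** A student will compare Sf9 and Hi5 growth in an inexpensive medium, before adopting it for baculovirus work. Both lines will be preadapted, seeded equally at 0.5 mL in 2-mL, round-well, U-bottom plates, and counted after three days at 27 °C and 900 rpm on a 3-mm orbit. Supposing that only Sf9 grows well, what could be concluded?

**Model answer.** Cells of different sizes are receiving identical agitation, which need not give them identical conditions. Sedimentation scales with diameter squared, so one flow can carry small cells while leaving large ones heaped below.

Hi5 is the larger line, and at this speed it settles and grows poorly even in suitable medium. The student could therefore wrongly reject the medium. The result would show only that it supports uninfected Sf9.

Insect cells in this format have been found to need about 1,200 rpm. The student should repeat the comparison at that speed, confirm that there is no sediment immediately after stopping, and grow Hi5 in flasks of the same medium as a control. Nor does the Sf9 result justify 900 rpm for the later baculovirus work. Infected Sf9 swell and settle too, so amplification also requires 1,200 rpm.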